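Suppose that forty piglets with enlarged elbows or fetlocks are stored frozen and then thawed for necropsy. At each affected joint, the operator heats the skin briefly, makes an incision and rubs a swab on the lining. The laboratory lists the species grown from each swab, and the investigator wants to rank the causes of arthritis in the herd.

Each list combines joint bacteria with skin bacteria dragged inward. Thawing can enlarge the second group, and brief heat spares sheltered cells. Liquid can reach some of those, so apply 70% alcohol first, let it evaporate, set flammables aside, and flame for 2–4 seconds. On limited evidence, expect about half as many mixed cultures, and check by dividing mixed cultures by joints sampled.

The remaining contamination affects healthy joints too. It follows that normal-looking joints, sampled first to avoid carryover, approximate the background. An organism's excess in affected joints is what implicates it.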